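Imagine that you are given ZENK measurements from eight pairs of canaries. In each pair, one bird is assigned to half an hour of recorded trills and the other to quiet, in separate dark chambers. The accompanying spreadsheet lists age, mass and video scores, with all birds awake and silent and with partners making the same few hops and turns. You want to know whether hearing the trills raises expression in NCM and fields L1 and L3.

Compare playback with quiet in the ordinary way, using all eight pairs.

Question 1. When would that comparison give a false picture of hearing?

It does so when the sound also changes how much birds move. Playback can provoke hopping even in the dark, and hopping induces ZENK beside the song nuclei and elsewhere. An auditory map must then rest on awake, still listeners and still controls, with movers treated separately.

Question 2. Which detail settles the matter for these canaries?

Partners have the same movement scores, and all are awake and silent. Movement is already matched, so the playback birds have no extra activity that could be mistaken for hearing. In addition, NCM, L1 and L3 are regions that song versus silence correctly identifies as auditory.

Question 3. What should you calculate and conclude?

For each region, subtract the quiet bird's value from its partner's, then estimate the mean of the eight differences and its confidence interval. Where expression is reliably higher with playback, conclude that hearing the trills induces ZENK.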